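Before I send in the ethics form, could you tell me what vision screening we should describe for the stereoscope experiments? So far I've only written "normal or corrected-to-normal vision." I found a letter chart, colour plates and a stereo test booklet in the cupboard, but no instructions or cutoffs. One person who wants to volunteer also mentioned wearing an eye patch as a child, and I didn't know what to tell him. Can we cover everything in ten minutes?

Yes, ten minutes is enough. You could write: "With their usual correction, participants will have acuity of 6/9 (20/30) or better in each eye, no more than one line of difference between eyes, stereoacuity of 60 arcseconds or better, and no history of amblyopia, strabismus, patching or persistent double vision."

Add the colour plates if your stimuli depend on colour. Look up each test's manual by name for distances and scoring, and check that the stereo booklet still has its glasses. State that screening isn't diagnostic and that anyone who fails will be advised to see an optometrist.

Childhood patching usually means treatment for amblyopia, which can leave binocular vision altered. Unless his patch was for a brief injury, thank him and explain that this study needs evenly matched eyes.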